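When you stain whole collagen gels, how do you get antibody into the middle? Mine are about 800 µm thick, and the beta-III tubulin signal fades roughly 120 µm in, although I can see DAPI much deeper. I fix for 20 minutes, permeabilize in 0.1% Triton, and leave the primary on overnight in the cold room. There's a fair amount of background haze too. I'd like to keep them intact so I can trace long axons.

Give the antibodies several days, and warm them up. Overnight in the cold is probably too short for 800 µm, whereas DAPI is small enough to get in quickly.

Fix in 4% paraformaldehyde for an hour at room temperature and quench in 0.1 M glycine. Free the gels so both faces are exposed, permeabilize in 0.5% Triton for two hours, and block overnight in 5% serum with 0.3% Triton. Rock in primary for three days and secondary for two, at room temperature in blocking buffer with 0.02% azide. After each, wash five times for an hour and then overnight, which should also reduce the haze.

The next suspect is antibody depletion, since abundant tubulin near the surface soaks it up. If a sharp staining front persists, use 1 ml per gel and replace the primary daily. Optical loss is less likely given your deep DAPI signal, but a water-immersion objective and far-red secondary will help.

To tell poor penetration from poor imaging, cut across one already stained gel and image the cut face. A dark core means antibody never arrived. If reapplying secondary alone lights up that core, the secondary incubation was limiting.

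Should the middle stay dim, try a directly conjugated primary at 37°C. Move the gels on a spatula to keep those long axons intact.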